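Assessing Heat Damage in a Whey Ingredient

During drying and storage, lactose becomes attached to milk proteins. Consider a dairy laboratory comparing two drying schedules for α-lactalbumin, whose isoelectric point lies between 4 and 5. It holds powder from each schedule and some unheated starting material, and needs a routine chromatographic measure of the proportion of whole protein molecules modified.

Boronate affinity chromatography suits this task, provided that retention reflects attached sugar. With acidic proteins, conventional buffers containing 250 mM ammonium acetate or added magnesium can also retain unmodified molecules, exaggerating the damage.

The decisive step is therefore to establish how little salt is needed. Free each sample of lactose by size exclusion. Beginning at 100 mM ammonium acetate, pH 8.6, without other salts, chromatograph heated and unheated protein at higher and lower concentrations. Adopt the level giving the least retention of unheated protein consistent with repeatable areas.

Desorption requires about 400 mM sorbitol in loading buffer. Weaker eluents can bias the answer downward, so verify that the area has reached a plateau. From blank-corrected traces at 280 nm, calculate:

Apparent glycated fraction = bound area / (bound area + unbound area).

Quote the unheated value alongside each result. Because these conditions originate with a single fungal enzyme, their transfer to whey needs checking by intact mass spectrometry of both fractions. Each lactose adds 324 Da. Increase salt only if substantial lactosylated protein passes through.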